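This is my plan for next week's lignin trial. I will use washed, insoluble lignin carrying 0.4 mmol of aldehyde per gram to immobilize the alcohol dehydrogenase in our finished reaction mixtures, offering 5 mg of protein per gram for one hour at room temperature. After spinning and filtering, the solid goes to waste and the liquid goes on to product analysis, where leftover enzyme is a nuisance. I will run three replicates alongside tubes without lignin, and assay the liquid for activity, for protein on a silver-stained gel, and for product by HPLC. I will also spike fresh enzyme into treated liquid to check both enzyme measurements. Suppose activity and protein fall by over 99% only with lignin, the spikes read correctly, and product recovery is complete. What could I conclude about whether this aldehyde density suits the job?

Losing activity would not by itself mean that the enzyme had left the liquid, because lignin can shed phenolic compounds that inhibit enzymes or disturb staining. Here, though, the gel would show that the protein had gone too, and the fresh spike would show that both measurements still work in treated liquid. Enzyme stuck to the tubes or filter, or decaying over the hour, would also be lost from the tubes without lignin. Any enzyme riding through on fine particles should largely show up as activity or on the gel, unless it were both inactive and covalently held, which filtration makes a small concern.

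The product could adsorb to lignin, react with it, or be converted further while the enzyme is still present. Complete recovery by HPLC would rule out any important loss by those routes.

Would the aldehydes be what holds the protein? There are plenty of them. Taking a subunit as roughly 40 kDa, I am offering about 0.125 micromoles per gram against 400 micromoles of aldehyde, although many of those groups will be inaccessible. But lignin also binds proteins well through hydrophobic contacts and hydrogen bonds, so a sample with no aldehydes might perform equally well. My comparison cannot separate adsorption from imine formation, and a single density cannot reveal a minimum or an optimum.

That uncertainty would matter if I wanted to reuse the solid as a catalyst, since loosely held enzyme could leach out during later washes and reactions. My solid goes to waste. The enzyme only has to stay on it through spinning and filtering, and I am measuring the liquid after exactly those steps. A reduced-lignin control or a salt wash would tell me about the mechanism without changing whether I use the material.

With those results in all three replicates, I could confidently conclude that lignin at this aldehyde density suits the job, at this loading and in these mixtures, without claiming that the aldehydes are responsible. I will run the trial as planned.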